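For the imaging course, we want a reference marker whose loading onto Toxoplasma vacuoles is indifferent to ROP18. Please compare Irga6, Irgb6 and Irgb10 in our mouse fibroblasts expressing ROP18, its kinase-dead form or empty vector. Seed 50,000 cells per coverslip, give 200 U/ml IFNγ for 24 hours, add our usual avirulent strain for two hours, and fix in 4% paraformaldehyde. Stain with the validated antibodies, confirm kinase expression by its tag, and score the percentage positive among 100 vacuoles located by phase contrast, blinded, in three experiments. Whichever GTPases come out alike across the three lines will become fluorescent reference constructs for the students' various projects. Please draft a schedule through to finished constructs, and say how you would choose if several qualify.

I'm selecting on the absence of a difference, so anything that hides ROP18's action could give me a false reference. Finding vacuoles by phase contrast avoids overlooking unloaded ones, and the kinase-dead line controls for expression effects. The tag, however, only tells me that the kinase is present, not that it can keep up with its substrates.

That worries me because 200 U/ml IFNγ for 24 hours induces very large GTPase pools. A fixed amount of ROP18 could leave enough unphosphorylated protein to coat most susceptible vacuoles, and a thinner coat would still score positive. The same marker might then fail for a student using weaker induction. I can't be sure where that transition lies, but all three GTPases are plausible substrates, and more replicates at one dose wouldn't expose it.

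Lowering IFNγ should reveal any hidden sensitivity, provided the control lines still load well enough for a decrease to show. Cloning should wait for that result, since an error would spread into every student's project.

A lower dose deals with only one of my two worries, though. What would I record if ROP18 halved every coat but left each one visible? The percentage positive would be unchanged, so I have to measure how much protein each vacuole carries.

I'll spend weeks 1 and 2 checking tags and titrating empty-vector cells at 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml. In weeks 3 to 5, I'll compare the lines three times at a dose just above threshold, another where loading is still climbing, and the routine dose. Vacuoles will be chosen blind by phase contrast and imaged at one unsaturated exposure for background-subtracted intensity. Week 6 is for analysis, weeks 7 and 8 for cloning and sequencing, and week 9 for checking fusion localisation.

A GTPase qualifies only if confidence intervals across experiments exclude an intensity loss above about a fifth at each dose. Among several, I'll take the most reliable loader at low IFNγ. If none qualifies, students will use phase contrast.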